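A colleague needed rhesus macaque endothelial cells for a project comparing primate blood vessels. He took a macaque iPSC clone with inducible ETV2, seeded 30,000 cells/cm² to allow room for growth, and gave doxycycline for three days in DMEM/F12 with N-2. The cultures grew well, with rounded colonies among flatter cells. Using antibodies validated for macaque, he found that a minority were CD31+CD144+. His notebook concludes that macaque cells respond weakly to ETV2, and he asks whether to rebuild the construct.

This attempt does not yet implicate the species or the construct. The first thing to change is the medium. In human cells, the purity obtained with ETV2 depends strongly on what the cells are fed during induction, and insulin alone can lower it. His N-2 supplies insulin. Healthy growth is little reassurance, since those rounded colonies suggest incomplete conversion.

He should also stop leaving room to grow. I recommend seeding three densities between 100,000 and 300,000 cells/cm², so that the wells are almost covered the following day. He should then give plain DMEM/F12 with 1 µg/mL doxycycline and nothing else for three days. Counts will drop, but he can regain them by replating on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

This advice rests on very few human lines, all with many transgene copies, and labs disagree even about human cells. He should therefore keep matched N-2 wells and compare day 3 purity and yield. Only if dense, unsupplemented wells also convert poorly should he turn to the transgene.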